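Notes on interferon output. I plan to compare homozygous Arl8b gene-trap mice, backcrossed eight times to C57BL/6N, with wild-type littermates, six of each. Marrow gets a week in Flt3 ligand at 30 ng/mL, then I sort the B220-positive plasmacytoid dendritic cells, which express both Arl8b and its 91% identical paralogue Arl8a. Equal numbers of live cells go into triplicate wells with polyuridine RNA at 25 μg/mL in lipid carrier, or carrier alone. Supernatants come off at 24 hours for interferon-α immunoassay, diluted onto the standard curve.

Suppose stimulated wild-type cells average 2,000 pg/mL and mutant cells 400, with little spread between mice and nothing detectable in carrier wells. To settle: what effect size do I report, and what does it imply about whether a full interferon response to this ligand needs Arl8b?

The comparison is between equal numbers of live, sorted cells given the same stimulus, with no detectable background to subtract. Mutant output is 400/2,000, or 20% of wild type. Sorting and counting remove the main alternative explanation, that mutant marrow simply yields fewer plasmacytoid dendritic cells. Unequal survival after plating could contribute, but explaining the whole gap would require losing roughly four fifths of the mutant cells' productive capacity early in the response. Nothing given suggests that.

Arl8a might substitute for Arl8b, and a gene trap may leave some normal transcript. Either would tend to shrink the difference rather than create it. They therefore limit interpretation of the remaining 400 pg/mL, which cannot be assumed to be independent of Arl8 proteins, but do not weaken the evidence that Arl8b is needed for full output. The similarity of the paralogues also poses no problem for the readout, which measures interferon.

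Donor DNA linked to the trap can persist through backcrossing. After eight generations, however, little unlinked donor genome remains, and littermates control for it. A neighbouring variant would have to cause a fivefold defect by itself, which is much less likely than an effect of disrupting a lysosomal trafficking protein in a response that depends on endolysosomal TLR7.

The effect to report is an 80% reduction in secreted interferon-α at 24 hours, equivalent to fivefold lower output or a difference of 1,600 pg/mL, with the confidence interval calculated from six mouse means per genotype. The result supports the conclusion that these cells need Arl8b for a full response to lipid-delivered polyuridine under these conditions, and that endogenous Arl8a cannot fully compensate. It does not identify which step, from ligand delivery to secretion, requires the protein.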